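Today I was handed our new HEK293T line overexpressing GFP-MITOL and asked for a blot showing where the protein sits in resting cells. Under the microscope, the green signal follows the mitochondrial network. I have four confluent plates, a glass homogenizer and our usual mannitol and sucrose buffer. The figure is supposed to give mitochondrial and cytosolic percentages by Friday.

Most people would pellet the mitochondria once and trust a four-pass membrane protein to come down with them. I can't rely on that, since a sizable part of tagged MITOL may come off during preparation. I would undercount mitochondrial protein and report a cytosolic pool that might never have existed.

The suspect is p97/VCP working on in the homogenate, so my key change is adding its inhibitor NMS-873 to the buffer at 10 µM. Two plates get that buffer and two get vehicle buffer. I won't dose living cells, which would block real relocation.

Keeping everything cold and quick, I'll discard nuclei and take successive pellets at 3,000 × g and 100,000 × g. I'll load matching cell equivalents and probe GFP, TOM20, PMP70 and LDH. Then I'll divide the last supernatant by all three fractions combined, making sure they add up to the input.

Less release with the drug would implicate the preparation. Its separate effect isn't established, so if the pairs match, I'll vary the dose and let some homogenate stand to see whether release climbs. Either way, the images belong in the figure.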